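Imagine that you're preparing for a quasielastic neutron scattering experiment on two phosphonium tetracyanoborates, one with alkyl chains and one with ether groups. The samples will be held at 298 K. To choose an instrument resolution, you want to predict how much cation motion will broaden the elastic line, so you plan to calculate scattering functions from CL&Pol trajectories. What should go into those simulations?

Start from what the spectrometer sees. At small momentum transfer, the translational linewidth is proportional to the diffusion coefficient. If your simulated ions crawl, you'll predict too narrow a line and may ask for the wrong instrument.

And with the usual CHELPG charges on this anion, they do crawl. Both ions diffuse several times too slowly, and the anions tend to bunch together. You might expect to notice, but the ether cation still beats the alkyl one, just as it should. Go back to the fixed-charge model, heat it to 400 K, and those trends look respectable too. Neither observation tells you that the charges suit a polarizable model.

So here is what you do. First, calculate the electron density of the anion and derive atomic dipole moment corrected Hirshfeld charges, ADCH for short. Put them on tetracyanoborate in both liquids. That change speeds diffusion by something like four to seven times.

Second, look at the Lennard-Jones well depths. CL&Pol weakens them so that you don't count induction twice once the Drude particles are present. Apply that weakening between cations and anions, and nowhere else. If you extend it to cation–cation and anion–anion pairs, your ADCH liquid becomes too light and about ten times too mobile.

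Third, equilibrate at 298 K, record the density, and run long enough to get diffusion from the linear part of the mean squared displacement. Then calculate your scattering functions from those trajectories.

Now, is this guaranteed to work? For density and diffusion in these two liquids at this temperature, you can rely on agreement with experiment. If you add a heating series, you go beyond where that is established. There you would try both charge sets under otherwise identical conditions and choose by measured density and diffusion. But our samples are at 298 K, so we plan the beam time with ADCH anions and cation–anion scaling alone.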